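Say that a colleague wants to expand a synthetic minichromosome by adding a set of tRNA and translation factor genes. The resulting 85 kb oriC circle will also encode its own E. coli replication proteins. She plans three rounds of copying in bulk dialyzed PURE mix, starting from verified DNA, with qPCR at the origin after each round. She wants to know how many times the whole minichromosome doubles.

A qPCR signal comes from every molecule carrying the amplicon, whatever its length. If N is the number of complete circles and S the number of shorter molecules with that sequence, the assay reports N + S. Apparent doublings in a round are then

log2(N_out/N_in) + log2(p_in/p_out), where p = N/(N + S).

Only the first term is wanted. The second inflates the answer whenever the intact fraction falls. That can happen in bulk transfer, where self-replicating circles near 50 kb develop smaller byproducts after about two rounds.

She should therefore measure N by size. Each round, she treats a sample with supercoiling and repair enzymes and RNase A, then quantifies the full-length supercoiled band against standards on 0.5% agarose.

She also needs to keep S low. The first thing to try is 8% (w/v) dextran 200,000 on both sides of the membrane in every round. Its protection is unproven at 85 kb, so she should compare duplicate series with and without it on one gel. If smaller bands appear despite dextran, she restarts from verified DNA with compartments or fewer rounds. Otherwise, she takes the clean series and sums log2(N_out/N_in).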